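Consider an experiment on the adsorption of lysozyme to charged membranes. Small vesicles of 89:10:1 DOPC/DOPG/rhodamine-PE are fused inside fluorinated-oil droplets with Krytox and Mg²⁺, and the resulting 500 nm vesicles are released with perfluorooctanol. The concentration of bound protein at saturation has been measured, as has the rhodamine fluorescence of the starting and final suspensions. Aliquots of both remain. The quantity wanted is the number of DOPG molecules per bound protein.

This ratio depends on the DOPG concentration in the finished suspension. It is tempting to read total lipid from a fluorescence curve of the starting vesicles and take 10%. However, fusion and release retain DOPC and rhodamine-PE only about a third as well as DOPG, so that answer would be roughly threefold too low.

Instead, analyze both aliquots by LC-MS with internal standards and a DOPG calibration curve. Divide the final DOPG concentration by the bound protein concentration, stating that both leaflets are counted.

Report the measured composition too, since this membrane may contain nearer 25% DOPG than 10%. If the answer must describe a 10% membrane, remake it. Divide each lipid's final standardized signal by its initial one, and normalize to DOPG to obtain its retention rᵢ. For target fractions tᵢ, mix starting fractions xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

Retentions of one third suggest about 3.6% starting DOPG. That factor rests on limited evidence and the correction is untested, so bracket the estimate, watch for reduced yield, and remeasure composition before repeating the binding assay.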